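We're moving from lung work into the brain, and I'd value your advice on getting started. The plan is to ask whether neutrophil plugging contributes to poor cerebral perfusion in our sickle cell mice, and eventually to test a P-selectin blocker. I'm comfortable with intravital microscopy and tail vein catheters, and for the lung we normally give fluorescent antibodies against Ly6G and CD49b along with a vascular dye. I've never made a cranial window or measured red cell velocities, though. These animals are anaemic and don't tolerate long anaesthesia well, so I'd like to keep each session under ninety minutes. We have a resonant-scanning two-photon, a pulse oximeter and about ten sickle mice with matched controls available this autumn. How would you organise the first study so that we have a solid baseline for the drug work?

I'd use chronic windows, separating surgery from imaging. Learn on spare wild types, then pilot two sickle mice, allowing three weeks' recovery. Use thinned skull if they tolerate craniotomy poorly.

Image twice, a week apart, to estimate variability for powering the drug study. Aim for an hour on 1 to 1.5% isoflurane at 37°C, with fixed inspired oxygen and oximetry, since hypoxia provokes sickling.

Make the percentage of stalled capillaries your primary outcome, scored blind from repeated stacks using 70 kDa Texas Red dextran. Add line scans along 15 to 20 capillaries for velocity, and measure haematocrit, since anaemia raises flow.

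Leave out Ly6G antibody at baseline because even labelling doses may weaken neutrophil adhesion and clear the stalls you want to treat. Rhodamine 6G with Hoechst distinguishes leukocytes from platelets, and low-dose Ly6G can confirm neutrophils at the end of a final session. Its effect in sickle mice is uncertain, so compare stalls and velocity before and after injection in both genotypes.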